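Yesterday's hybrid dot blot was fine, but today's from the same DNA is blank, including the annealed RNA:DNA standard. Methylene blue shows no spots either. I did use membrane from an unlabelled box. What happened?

The membrane is the likeliest culprit. Methylene blue stains nucleic acid independently of the antibody, so blank samples and a blank standard mean that almost nothing stayed on the sheet. Your DNA and S9.6 are probably fine.

There are three explanations worth considering:

1. The box contained nitrocellulose or uncharged nylon. Nitrocellulose retains duplexes poorly, especially from low salt buffer, and neutral nylon can also bind weakly under those conditions. Switch to positively charged nylon, such as Hybond-N+.
2. It was PVDF. Dry PVDF repels water, so you may remember the drops beading up. Replace it with charged nylon too.
3. Crosslinking was missed or failed. This is less likely, since charged nylon usually retains some DNA anyway, but check the lamps and energy setting.

To tell these apart, spot about 200 ng of your DNA onto scraps of the mystery membrane and known charged nylon. Dry, crosslink and wash them together, stain for five minutes in 0.02% methylene blue in 0.3 M sodium acetate at pH 5.2, and rinse with water. A spot on only the known nylon settles it. If both are blank, repeat with fresh stain and another DNA of known concentration, using a different crosslinker or baking at 80°C for an hour.

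For the real repeat, spot 1 to 2 µl each of a twofold series from about 500 ng downwards, alongside your standard and an RNase H treated sample. Keep the samples native, because boiling or alkali destroys the hybrids. Air dry, crosslink at 254 nm with 120 mJ/cm², then block and probe as you did yesterday. On many crosslinkers, that dose is entered as 1200 because the units are 100 µJ/cm².

Today's blot isn't worth reprobing. Next time, spot a duplicate strip and stain it first, so you know the DNA has bound before spending any antibody.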